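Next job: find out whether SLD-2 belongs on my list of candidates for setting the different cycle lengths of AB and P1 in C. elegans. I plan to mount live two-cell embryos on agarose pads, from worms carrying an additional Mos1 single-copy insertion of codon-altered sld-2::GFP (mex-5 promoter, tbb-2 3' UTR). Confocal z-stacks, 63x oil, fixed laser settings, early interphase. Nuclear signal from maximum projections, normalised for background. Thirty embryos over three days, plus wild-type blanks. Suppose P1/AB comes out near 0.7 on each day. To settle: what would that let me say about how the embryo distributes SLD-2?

A ratio near 0.7 on all three days would mean that the P1 nucleus holds SLD-2 at a roughly 30% lower concentration than the AB nucleus in early interphase. Maximum projections report something close to concentration, so AB's greater size would not by itself give this result. The sisters are also born together and imaged in the same stack, so they share their age and imaging conditions.

Could the construct create a difference that native SLD-2 lacks? The foreign sequences would have to make one sister produce more protein, or GFP would have to carry its own sorting signal. The mex-5 promoter acts in the mother's germline, and the two-cell embryo is essentially not transcribing, so the promoter sets the total supply without favouring either cell. It brings none of the MEX-5 protein sequence that drives anterior enrichment. The tbb-2 3' UTR is a standard choice because it permits even expression. Besides, GFP takes roughly tens of minutes to mature and these cells are only minutes old, so nearly all the fluorescent protein was made before they separated. GFP itself has no preference for AB. A tag or an extra copy could shift the exact ratio, but neither offers a likely way to generate this bias from an evenly distributed protein.

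The straightforward reading therefore holds. I could say that the embryo distributes SLD-2 unequally between the two nuclei, favouring AB, as measured with the GFP fusion, and that this most likely reflects regulation of the protein itself. Having less of a replication initiation factor in P1 fits that cell's longer cycle. Whether the difference actually sets the timing is a question for a later experiment that equalises the levels. SLD-2 belongs on the list.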